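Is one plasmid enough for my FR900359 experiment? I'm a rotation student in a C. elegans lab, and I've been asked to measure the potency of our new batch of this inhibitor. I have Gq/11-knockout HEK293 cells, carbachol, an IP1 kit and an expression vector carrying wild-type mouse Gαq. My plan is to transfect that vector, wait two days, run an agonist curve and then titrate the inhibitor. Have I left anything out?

One plasmid is enough here. The case that calls for more is a nematode Gαq expressed in these cells. That can give a flat trace, even with added RIC-8A or added M3, and respond only when you supply the two together. For a worm construct, you would start with all three plasmids.

Your insert is the mouse protein, though. It works with the M3 receptors the cells already have and needs no extra chaperone, so carry on as planned.

Transfect an empty-vector dish in parallel. Two days later, treat the cells with a carbachol series reaching 100 µM for 40 minutes at 37 °C in LiCl buffer. Subtract the unstimulated IP1 concentration from each stimulated value. Not every lab gets the same results with this system, so make sure your own response grows with dose and beats the vector control in three independent transfections. Pick the agonist concentration from that curve and then titrate FR900359. Confirm the inhibition by calcium mobilization, and quote the two potencies separately, since they can differ.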